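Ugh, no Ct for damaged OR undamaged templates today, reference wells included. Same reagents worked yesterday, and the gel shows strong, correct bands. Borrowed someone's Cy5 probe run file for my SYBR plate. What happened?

Almost certainly the borrowed file had the machine looking at Cy5, while SYBR emits in the green (SYBR/FAM) channel. Your strong, correct bands show that the PCR worked, and the wrong channel explains why every well went blank together.

You may be able to rescue the run, because many instruments record more channels than they display. Save a copy of the data file, open the plate setup, change the dye to SYBR for all your wells, set any quencher to none and reanalyze with automatic baseline and threshold. If normal curves appear, the Cts are usable, provided the borrowed cycling conditions suit your assay. If the annealing or extension settings differed, compare damaged and undamaged templates within this plate only, since those settings can change how much a lesion delays amplification.

If there are still no Cts, look at the raw or multicomponent view. A rising green signal means the data are there and an analysis setting is wrong, most likely ROX selected as the passive reference when your mix has none. Set that to none and reanalyze. If there is no green trace at all, the channel wasn't collected and you'll need a fresh plate. Cycling the finished one again won't give meaningful Cts, and endpoint bands aren't a reliable substitute, although you can still run a SYBR melt on any unopened wells to check specificity.

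For the repeat, use the same reagents and yesterday's run file. Check that SYBR is assigned to the wells, that there's a read in every cycle and that a melt curve follows, since probe programs usually leave it out. Watch the live trace until the reference wells come up, then save that setup as your own template.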